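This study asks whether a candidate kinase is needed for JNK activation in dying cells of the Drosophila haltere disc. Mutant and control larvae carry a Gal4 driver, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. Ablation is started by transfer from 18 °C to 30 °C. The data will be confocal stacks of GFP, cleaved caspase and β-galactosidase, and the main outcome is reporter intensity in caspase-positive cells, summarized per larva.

The primary comparison will provisionally use a 6 h pulse followed by 6 h at 18 °C. We will not maximize ablation with overnight induction, because advanced apoptosis depletes the reporter and could leave dying cells blank in both genotypes. Fixation immediately after the short pulse could also conceal a difference, because the reporter takes hours to appear.

These times have only qualitative support from wing discs. A pilot in the control genotype will therefore cover 0, 6, 12 and 24 h of recovery. Caspase without reporter induction will prompt longer recovery. Heavy death with only survivors labeled will prompt a shorter pulse. We will lock the schedule that best reveals the reporter in dying cells before comparing genotypes.

Each genotype will have end-of-pulse samples and identically shifted controls without hid. Weak mutant signal will be checked across recovery times, since a changed pace of death could mimic reduced activation.

GFP-positive, caspase-negative cells will be analyzed separately. Their signal may reflect their own Hid and will not be attributed to neighbors.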